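A pharmacologist naturally assumes that if a light-activated copy of a drug labels a real binding site, excess drug will block the labelling. I read that with weak, greasy drugs a real site can fail this test, possibly because the copy binds more tightly or both molecules fit.

My other reading concerned rat brainstem recordings. Noradrenergic neurons are supposed to fire notched spikes, but many likely ones don't, and demanding the notch throws them out. Both tests describe the best-behaved examples and then get used as conditions of membership.

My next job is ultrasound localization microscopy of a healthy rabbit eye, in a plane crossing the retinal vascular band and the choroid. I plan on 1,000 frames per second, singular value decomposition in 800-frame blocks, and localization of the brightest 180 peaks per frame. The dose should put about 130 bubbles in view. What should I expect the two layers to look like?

My condition of membership is a place in the top 180, which favours conspicuous bubbles. The dim retinal ones are my unblocked sites and unnotched cells. Fifty spare places sound generous, but clutter and noise compete too, and will probably take them. So I expect a handsome choroid and perhaps little or no retina, which I could easily blame on slow flow or poor aim.

One difference matters: my rule is a ranking, so a bubble's fate depends on its competitors, and removing false ones should help.

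The evidence is thin, but a cap above the bubble count can wipe out the layer. Before touching the probe, I'll rerun the same frames uncapped and compare retina with vitreous. Coherent vessels above that background would implicate processing. False localizations will make that map unfit for measuring. For numbers, I'll register and filter the frames, add a high-pass near 50 Hz if tissue persists, subtract the vitreous intensity's standard deviation, and localize each flow direction separately, with no cap that frames routinely hit.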